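The standard Listeria typing PCR is meant to assign serotypes quickly, using a few genes as proxies for surface antigens. I've been reading that it works for most common clones, but that some others have gained or shed those genes and get wrongly filed under 1/2b. It takes an independent method, such as serology, to notice.

What I take from this is that a proxy's good record covers only the range examined. Beyond it, one category can silently absorb others.

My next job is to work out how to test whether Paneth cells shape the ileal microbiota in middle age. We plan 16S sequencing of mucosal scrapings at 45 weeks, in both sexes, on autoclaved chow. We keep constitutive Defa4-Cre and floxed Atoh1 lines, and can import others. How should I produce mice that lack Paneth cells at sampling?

The easy answer is to cross what we have. But then Defa4-Cre is my proxy, young mice are my familiar clones, and 45 weeks lies outside that range. If goblet cells vanished too, I'd blame Paneth cells for changes in mucus-feeding bacteria. The comparison has a limit, since an isolate can be relabelled, whereas no stain will restore a missing lineage. I need to get the cross right.

Deleting Atoh1 this way gives Paneth ablation at 6–10 weeks, but broad small intestinal secretory loss in older mice, with the colon unaffected in its specification. The evidence is modest, and the idea that mutant crypts accumulate is untested.

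I'll import a Cre-activated ablation allele, which kills recombined cells and so should leave no mutant clones. I'll still validate it at 45 weeks, counting lysozyme, MUC2 and chromogranin A cells per crypt-villus unit against littermates, and reserve the Atoh1 cross for a validated young comparison.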